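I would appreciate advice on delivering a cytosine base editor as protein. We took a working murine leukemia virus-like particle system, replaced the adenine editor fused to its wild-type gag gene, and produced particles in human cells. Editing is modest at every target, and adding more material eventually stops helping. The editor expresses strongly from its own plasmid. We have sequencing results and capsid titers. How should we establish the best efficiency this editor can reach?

The usual approach is to raise the dose and call the plateau the enzyme's limit, but that assumes the particles are well loaded. Helper Gag-Pol forms particles without editor, and underfilled particles could saturate uptake. Your editor is translated as one protein with Gag, whose native coding sequence can limit production however well the editor expresses alone. A fast adenine editor may simply have tolerated the shortage.

The change that matters most is recoding that Gag.

1. Have the fusion's Gag segment synthesized with human-optimized codons, keeping every amino acid. The producer cells determine this choice, whatever species you treat.
2. Preserve the export signals, protease cleavage site, localization signals, tag and editor sequence. Use your existing helper unchanged.
3. Prepare original and recoded particles together. Start each 75 cm² flask with 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid.
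4. Quantify editor by Cas9 or tag ELISA and capsid by p30 ELISA. Estimate particles as 0.2 × p30 molecules / 1,800, assuming that 20% of p30 is in particles with 1,800 copies each. Compare editor-to-p30 ratios so that higher yield is not mistaken for better loading.
5. Run both dose curves, then test several targets at one matched particle dose and pair the results by target.

When cargo and editing climb together, supply was holding you back. When cargo fails to rise, check fusion expression and vary the fusion-to-helper ratio. When extra cargo brings no extra editing, turn to guide loading, cargo release, uracil repair and deaminase activity.

You might get about twice the cargo. Editing can improve severalfold at the most responsive targets, but expect less at most. The evidence is limited to AncBE4max in few cell types, so rely on your paired comparison, and report the efficiency as belonging to that formulation.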